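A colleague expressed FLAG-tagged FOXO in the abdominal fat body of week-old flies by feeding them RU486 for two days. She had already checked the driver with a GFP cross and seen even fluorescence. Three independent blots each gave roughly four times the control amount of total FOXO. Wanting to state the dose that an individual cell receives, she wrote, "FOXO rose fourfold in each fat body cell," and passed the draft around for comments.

That sentence needs a FLAG stain behind it. Even GFP does not guarantee even FOXO, and repeating a blot only confirms the average. Stain induced and control tissue under the blot conditions, count every cell using a nuclear dye, and determine the fraction, f, exceeding the control range. If the whole population brightens together, keep the sentence. If only some cells change, report f and their mean increase, 1 + (4 − 1)/f, assuming comparable sizes and baselines. Should one in five respond, those cells would average sixteenfold while the typical cell stayed at baseline.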